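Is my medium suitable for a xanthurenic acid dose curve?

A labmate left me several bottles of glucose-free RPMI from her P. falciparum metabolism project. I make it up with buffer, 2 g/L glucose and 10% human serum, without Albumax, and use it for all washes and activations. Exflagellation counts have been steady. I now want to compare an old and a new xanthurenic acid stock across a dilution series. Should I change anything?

Most people would simply run both stocks side by side in the usual 10% serum medium, and that is the right choice here.

You would need to reconsider the serum if you were trying to withhold glucose. At 10% it adds around 500 µM, which already supports full exflagellation. Removing it altogether makes counts unpredictable, so withdrawal experiments start from about 0.1%. However, you put 2 g/L glucose, or 11.1 mM, into everything. Whatever the bottle says, glucose is meant to be abundant in every tube, and the extra from serum conceals nothing you are testing.

Split one mature culture and keep it at 37°C through the washes. Prepare matching dilutions of the two stocks, including 100 µM and a vehicle-only tube, with the same solvent concentration and serum pool throughout. Activate at room temperature at staggered intervals and count each tube after 20 minutes. Normalise to the new stock at 100 µM, repeat on three independent cultures and compare the curves. The vehicle tube shows how much activation occurs without either stock.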